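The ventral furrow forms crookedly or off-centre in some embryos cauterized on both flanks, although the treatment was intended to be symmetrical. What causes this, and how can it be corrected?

Most likely the two anchors are holding unequally. The furrow draws ectoderm ventrally from both sides, so if one flank slips, it supplies more tissue and the furrow shifts towards the firmer anchor. A line that holds along only part of its length gives a crooked furrow. Identical settings can produce different welds because surface depth and the optical path differ between flanks. Focusing where the cell apices meet the vitelline membrane gives a lasting anchor, while just 2 to 5 µm deeper gives one that resists at first, then detaches. Find that interface separately on each side, follow its curvature, and rotate the embryo so that each flank faces the objective during treatment.

The next possibility is asymmetric placement, usually because the embryo is rolled. Just 10 degrees moves each line about 15 µm around the circumference, one towards the ventral midline and one away. Lines that are tilted or staggered along the body can also bend the furrow. Set the orientation from a quick stack, ideally with a ventral marker, then match the lines in length, axial position and distance from the midline.

Less often, one side is wounded or treated too late. Use the lowest dose that holds, and finish both sides in late cellularization, within a few minutes of each other.

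To distinguish these, track the scars relative to the vitelline membrane to the end of your existing movies, since weak anchors look sound early on. A scar that slides ventrally, with the furrow deviating towards the opposite side, indicates weak attachment. Two firm flank anchors should allow apical constriction but block internalization between them, so delayed invagination there also suggests release. Stationary scars at unequal distances from the first constricting cells indicate misplacement. Persistent bubbles, leakage or cells converging on a scar indicate injury. Also check whether the deviation follows the side treated first, and alternate the order next time. View the data in cross section alongside untreated controls, since roll alone can make a normal furrow look off-centre.

If attachment remains variable after correcting the depth, write two closely spaced rows per flank at moderate power. Prepare spare embryos and exclude them on scar position and slippage rather than furrow shape, because an irregular, shallow furrow between two sound anchors may be a real response to the added tension.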